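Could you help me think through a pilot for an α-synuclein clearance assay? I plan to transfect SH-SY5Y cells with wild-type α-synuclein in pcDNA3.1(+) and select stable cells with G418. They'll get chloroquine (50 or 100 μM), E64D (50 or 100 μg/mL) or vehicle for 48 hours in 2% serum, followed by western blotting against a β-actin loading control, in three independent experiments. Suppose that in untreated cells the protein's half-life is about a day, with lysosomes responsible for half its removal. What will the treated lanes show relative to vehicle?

Completely blocking lysosomes would halve the removal rate, extending the half-life from one day to two. With synthesis unchanged, the protein would head towards twice its starting level. Your 48 hours is one new half-life, so it would get halfway there, reaching about 1.5 times vehicle.

Could increased transcription produce the rise instead? Your construct uses the CMV promoter, so regulation of the native SNCA gene has little bearing on most of the signal. CMV can respond to stress, but there is no particular reason to expect substantial induction from both a weak base and a cysteine protease inhibitor. The degradation block predicts accumulation without it.

Inhibition will probably be incomplete, especially with E64D, which spares the aspartic protease cathepsin D. The higher doses will add little if the lower ones already approach saturation.

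Expect modestly stronger α-synuclein bands with both drugs, roughly 1.2 to 1.5 times vehicle after normalization to β-actin, with chloroquine probably nearer the upper end.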